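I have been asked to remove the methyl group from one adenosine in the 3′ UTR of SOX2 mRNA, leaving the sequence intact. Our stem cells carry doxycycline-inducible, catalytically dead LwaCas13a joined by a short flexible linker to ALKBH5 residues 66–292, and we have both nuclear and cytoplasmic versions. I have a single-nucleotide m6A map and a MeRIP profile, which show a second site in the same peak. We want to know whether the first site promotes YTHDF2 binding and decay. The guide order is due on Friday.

With this fusion, methylation falls where the guide covers the adenosine, and a guide just 3 nt away can do nothing. My instinct is to leave the base exposed, since ALKBH5 prefers single-stranded RNA, but that could leave me with a set of useless guides. Nor can I borrow the long reach reported for full-length ALKBH5 on dCas13b. The isolated domain binds RNA more weakly, which may explain its short range, although how it gets at a covered base is unknown.

So I will number my adenosine 0, take the 28 nt from −14 to +13, check that this window is unique in the transcriptome, and order its reverse complement as the spacer. The best position within the spacer is unsettled, so I will add two shifted windows that still contain 0 and keep the best performer. The sharp boundary rests mainly on one site, and a flanking guide, included as a likely negative, will check it at mine.

Both editors should demethylate, but I need the cytoplasmic one to study YTHDF2-mediated decay.

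After about 24 hours of induction, I will run SELECT, the elongation and ligation qPCR assay. For each sample, ΔCt is the Ct at my site minus the Ct at an unmethylated position on SOX2. Then ΔΔCt is the induced ΔCt minus the uninduced ΔCt, and relative product is 2^(−ΔΔCt). More product means less methylation, and I should expect only partial removal. MeRIP would pool my two sites and could understate the change. The neighbour gets its own SELECT assay, because I cannot assume it is spared.

Finally, I need a non-targeting guide, and my chosen guide paired with the inactive H204A fusion. The complex will sit where YTHDF2 binds and could simply block it. I will credit demethylation only with the loss of input-normalised RIP signal beyond that seen with H204A.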